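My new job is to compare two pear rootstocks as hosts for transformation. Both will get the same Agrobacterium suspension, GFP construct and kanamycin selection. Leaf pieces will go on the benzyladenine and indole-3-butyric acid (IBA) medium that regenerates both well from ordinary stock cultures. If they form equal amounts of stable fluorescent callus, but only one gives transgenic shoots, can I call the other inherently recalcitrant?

Unequal infection would be everyone's first thought, but matching amounts of fluorescent callus would argue against it. I'm less easy about borrowing a method validated on unstressed material for use after a harsh treatment. Requirements can shift along the way, and needn't shift equally in everything being compared. A medium that suits both stock cultures might suit just one rootstock once infected and selected, and I would discard the other needlessly.

This happens in a grapevine cultivar, by an unknown mechanism: IBA supports ordinary regeneration, yet transgenic shoots come with indole-3-acetic acid (IAA) instead. In pear it is only a suspicion, but enough to limit my verdict to the medium tested.

To check, I'll re-screen the failing rootstock's medium using inoculated leaves on kanamycin. I'll try IBA and IAA separately at 0.1, 0.2, 0.3, 0.4 and 0.5 mg/L across several benzyladenine levels, with the original recipe as a control. Each candidate must be maintained from preculture through shoot formation. If the medium is the obstacle and one of these overcomes it, I should see independent fluorescent shoots where the control gives only callus.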